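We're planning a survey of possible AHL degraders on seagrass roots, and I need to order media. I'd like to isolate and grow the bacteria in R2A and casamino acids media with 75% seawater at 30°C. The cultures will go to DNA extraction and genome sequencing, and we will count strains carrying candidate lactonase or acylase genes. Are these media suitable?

Both are suitable. They become a problem when C6-AHL is incubated in them and then tested on the CV026 biosensor, because the media alone can remove the purple response and mimic degradation. Your readout is DNA sequence, so there is no signal incubation or halo for them to affect. Plate the root samples, streak colonies to purity, and grow each strain in the medium it favors. Order both media, freeze a stock of each isolate, and extract and sequence as planned.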